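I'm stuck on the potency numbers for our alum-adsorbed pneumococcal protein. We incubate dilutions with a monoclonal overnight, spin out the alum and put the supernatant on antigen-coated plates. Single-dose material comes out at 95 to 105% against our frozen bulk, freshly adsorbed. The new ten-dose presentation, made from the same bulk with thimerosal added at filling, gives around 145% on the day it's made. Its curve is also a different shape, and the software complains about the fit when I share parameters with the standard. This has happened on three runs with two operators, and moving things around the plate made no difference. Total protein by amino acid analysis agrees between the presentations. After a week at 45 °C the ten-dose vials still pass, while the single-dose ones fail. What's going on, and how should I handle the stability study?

Thimerosal is most likely biasing the assay, so the ten-dose vials need their own reference containing it. In your format, anything that reduces antibody binding to the plate reads as extra antigen. An immediate rise with unchanged protein and nonparallel curves means that 145% isn't a valid potency, so the pass at 45 °C isn't evidence of stability.

There are three causes worth separating, likeliest first.

1. Thimerosal stays in the supernatant and probably affects the coated antigen or the monoclonal, which can lower the maximum signal and change the slope. Run thimerosal placebo through the whole assay without antigen, and look for falling signal. To locate the effect, pretreat coated wells with thimerosal, wash, and add untreated antibody.
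2. Thimerosal modifies the vaccine antigen, most plausibly at a free cysteine, changing how the antibody binds. Suspect this if placebo does nothing and the high reading survives washing the alum. You would then need a monoclonal to an unaffected epitope, plus evidence that the modified protein is still immunogenic.
3. The new filling process changes adsorption or clumping, exposing more epitope. Compare unbound protein, pH and particle size, and correct the process if they differ.

The quickest experiment is one plate with both presentations, the placebo, single-dose material spiked with thimerosal, and both presentations pelleted and resuspended in preservative-free buffer. If spiking reproduces the effect, read stressed ten-dose vials against unstressed ones kept at 4 °C, diluted identically in the same run. Share plateaus and slope only within each presentation. Percent remaining is 100 × reference EC50/sample EC50. To verify this for your protein, check that samples fit their reference's shape and known dilutions recover at 80 to 120%.

If that fails but washing removes the effect, adopt the wash for all samples and the standard, after checking antigen losses. Alternatively, hold thimerosal constant in every well, including standards, provided enough signal remains. If neither restores parallelism, measure antibody bound directly to the washed alum particles.

Keep the stability study running, but mark the existing ten-dose potency results as invalid and store spare vials at 2 to 8 °C from each pull, unfrozen. Don't force the shared fit with the bulk standard or divide by 1.45, because the bias may change as antigen degrades. Once the method is fixed, repeat the 45 °C week with both presentations and their own refrigerated controls, confirming that it detects loss with thimerosal present. Compare them in one run, since thimerosal may also reduce heat stability. Over months, refrigerated references can decay too, so consider freshly adsorbed bulk with thimerosal added at a fixed time before testing, which would need validating. Matching hides any immediate thimerosal damage, so keep the single-dose arm.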